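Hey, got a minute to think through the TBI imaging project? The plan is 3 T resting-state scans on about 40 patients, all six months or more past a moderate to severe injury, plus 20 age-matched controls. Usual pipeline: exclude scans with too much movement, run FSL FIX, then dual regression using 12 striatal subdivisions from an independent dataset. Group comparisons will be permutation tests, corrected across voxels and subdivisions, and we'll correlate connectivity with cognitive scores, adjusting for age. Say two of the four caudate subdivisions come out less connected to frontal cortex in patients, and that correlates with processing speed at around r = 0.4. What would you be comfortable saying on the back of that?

Patients may move more than controls, so motion errors need not cancel. However, exclusion and FIX remove much of that contamination. The remainder would have to weaken particular caudate–frontal connections and also track processing speed. That is possible but is not the likeliest explanation, and the retained scans' motion estimates allow an easy check.

Anatomy also differs. Chronic injury can shrink the caudate and enlarge the adjacent ventricles, so standard subdivisions may include more cerebrospinal fluid in patients. Modest tissue loss should have a limited effect on time courses estimated from many voxels, whereas a mismatch of several millimetres could matter. Inspecting registration and adjusting for caudate volume would address this, especially if the affected subdivisions are those bordering the ventricle.

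It is reasonable to report that patients show reduced functional connectivity between parts of the caudate and frontal cortex, moderately associated with processing speed. If calculated within the 40 patients, r = 0.4 represents about 16% of the variance, with a rough 95% interval of 0.1 to 0.6. The result does not establish that reduced connectivity causes slowing, that it is independent of structural damage, or that the other two subdivisions are spared.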